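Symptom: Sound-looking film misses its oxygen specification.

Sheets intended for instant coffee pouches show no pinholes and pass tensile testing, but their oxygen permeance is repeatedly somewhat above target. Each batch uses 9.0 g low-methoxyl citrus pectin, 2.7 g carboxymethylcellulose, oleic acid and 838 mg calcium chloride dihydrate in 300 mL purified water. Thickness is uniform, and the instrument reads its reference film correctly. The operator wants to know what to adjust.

**Likely cause:** The calcium salt may be making the batch too acidic. Measure the cooled casting liquid. A pH around 3.5 matches pectin's pKa, so only about half its carboxyl groups carry the charge needed to bind calcium. Extra chloride will not correct this and may cause cracks.

**Remedy:** Hold calcium at 5.7 mmol, but deliver it as 1.06 g anhydrous calcium propionate or 1.00 g calcium acetate monohydrate. Both raise the pH and tend to cut oxygen passage, probably by permitting more crosslinks. Dissolve the salt in 75 mL of the batch water, feed it in slowly with strong agitation, and stir for 30 minutes at 75 °C. After cooling, the pH should be about 4.4–5.0. The liquid will be more viscous, so spread it through a 1.2 mm blade gap if necessary. Allow 18 hours of drying at 40 °C.

**Verification:** This fix does not work in every laboratory. Before adopting it, test several old and new sheets at service humidity, multiplying permeance by thickness. Expect less help if the original liquid was already near pH 5.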